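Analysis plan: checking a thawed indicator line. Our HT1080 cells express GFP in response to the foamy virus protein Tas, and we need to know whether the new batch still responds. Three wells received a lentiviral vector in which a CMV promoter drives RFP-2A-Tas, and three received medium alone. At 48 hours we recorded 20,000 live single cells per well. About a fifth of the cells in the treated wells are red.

We will set gates on untreated and single-color controls and report the percentage of red cells that are green, expecting a large majority. Overlap needs more careful interpretation during foamy virus infection, where Tas starts from a weak internal promoter and most constitutively marked cells may stay GFP-negative. Here CMV drives RFP and Tas from one transcript, so red cells are already being supplied with Tas. The roughly 4,000 red events per well are ample, and no allowance for silent infections is needed. Poor overlap would be grounds to question the batch.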